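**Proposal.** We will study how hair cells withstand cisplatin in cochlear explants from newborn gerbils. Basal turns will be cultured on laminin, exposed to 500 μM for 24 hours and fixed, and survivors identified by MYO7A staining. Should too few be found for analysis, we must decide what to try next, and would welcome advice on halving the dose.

**Review.** Survivors are defined here by a protein whose abundance the treatment could change. Badly disturbed cells often stop displaying their usual identifiers, and a search based on those identifiers passes over them. Some brain microglia that develop without the actin regulator Arp2/3 lose much of the marker CD11b, for reasons unknown, and so risk being discarded during sorting.

A nearly blank MYO7A image could similarly lead you to abandon explants full of the cells you want. In neonatal mice, this exposure makes MYO7A barely detectable in intact hair cells, probably by suppressing protein synthesis, and staining largely returns after 24 drug-free hours. Halving the dose actually increases loss in that system.

Gerbils may differ, so check before changing anything. Add phalloidin and a nuclear dye, and accept any bundle or cuticular plate above an intact nucleus, regardless of MYO7A. Include a one-day washout, which should restore staining if it has merely faded. Lower the dose only if the positions are really empty or the cells are dying.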